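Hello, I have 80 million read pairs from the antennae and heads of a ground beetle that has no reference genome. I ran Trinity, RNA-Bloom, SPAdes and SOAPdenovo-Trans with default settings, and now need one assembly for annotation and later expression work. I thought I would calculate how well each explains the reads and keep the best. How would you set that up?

Run both RSEM-EVAL and TransRate, with the same reads and a 200-base contig minimum. RSEM-EVAL rewards completeness and often forgives heavy duplication and misassembly despite charging for size. TransRate forgives fragmentation and may flip the order, so using just one nearly names your winner in advance. They sometimes agree, and labs' experiences differ, so compare your own rankings.

Then eliminate candidates clearly short of complete BUSCOs or proteins covered nearly end to end by one contig. Of those similarly complete, keep the one with the fewest duplicated BUSCOs, and report both scores.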